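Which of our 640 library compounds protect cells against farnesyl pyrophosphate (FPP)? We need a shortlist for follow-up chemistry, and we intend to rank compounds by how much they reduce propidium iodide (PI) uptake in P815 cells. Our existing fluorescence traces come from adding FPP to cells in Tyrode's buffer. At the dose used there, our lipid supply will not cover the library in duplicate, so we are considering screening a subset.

Give the cells FPP in calcium-free saline for 10 minutes, then start killing with 2 mM CaCl₂. Try this before cutting the library.

The reasoning runs backward from the ranking. Protection is measurable only when unprotected cells admit PI. That requires calcium and accessible FPP, yet FPP can precipitate when it enters a calcium-containing well, however the stock was prepared. Supplying calcium last should let lipid reach cells first. The number of wells you can afford equals FPP mass divided by the product of concentration and well volume, so needing roughly a third of the concentration would triple your capacity.

1. Remove medium with two calcium-free PBS washes, and suspend cells in 0.9% NaCl plus 2.5 µg/mL PI. Avoid high potassium, which suppresses death.
2. Dispense 80 µL containing 100,000 cells per well, and preincubate with compounds for 20–30 minutes. Include vehicle wells and 100 µM triphenylphosphine oxide as a protective reference.
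3. Measure the baseline, F₀, near 531 nm excitation and 632 nm emission.
4. Add 20 µL of 5× FPP in saline, mix, and hold every well for 10 minutes. The signal should not rise.
5. Mix in 2 µL of 100 mM CaCl₂. Magnesium is no substitute.
6. Read at once and twice a minute for an hour. Calculate F/F₀ and rank compounds by suppression of the rise relative to vehicle.

Choose the dose beforehand from 6, 9, 12, 18 and 30 µg/mL, taking the lowest that works consistently. Confirm that FPP and calcium each do nothing alone, and look for precipitate under a microscope. Test both addition orders in one buffer too, because leaving Tyrode's changes other ingredients and the cause of the saving remains uncertain.

Before shortlisting a hit, check that it does not merely chelate calcium. Any claim about potency in tissue needs a further assay with calcium present throughout.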